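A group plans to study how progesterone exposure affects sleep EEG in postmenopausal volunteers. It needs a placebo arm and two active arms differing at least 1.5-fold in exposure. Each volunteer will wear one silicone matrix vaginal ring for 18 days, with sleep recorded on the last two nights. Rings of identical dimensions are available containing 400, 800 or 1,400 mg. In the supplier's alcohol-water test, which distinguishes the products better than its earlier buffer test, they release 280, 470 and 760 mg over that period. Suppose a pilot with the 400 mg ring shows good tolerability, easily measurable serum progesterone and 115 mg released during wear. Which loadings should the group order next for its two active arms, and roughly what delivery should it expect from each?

The 400 mg ring lost 115 mg during wear, against 280 mg in alcohol-water. Progesterone must dissolve in the silicone, diffuse to the surface, enter a thin film of vaginal fluid and cross the tissue. Alcohol-water removes it readily, whereas watery fluid accepts very little, so drug can simply stay in the ring.

Extra loading helps when diffusion through depleted silicone is the slow step. Release then grows roughly with the square root of loading, giving about 165 and 215 mg for the larger loads. But extra crystals cannot raise the dissolved concentration above saturation. If removal from the surface is slow, identically sized rings deliver similar amounts. Both the pilot shortfall and the poorer separation in buffer point that way. Exhaustion cannot explain the shortfall, since 285 mg remained.

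I can estimate the balance by treating the two barriers in series. Matrix diffusion time scales with the square of the amount released, so 115 mg would take about three days under the supplier's conditions. Assigning the other fifteen days to external resistance gives a ceiling near 140 mg over eighteen days. I therefore expect roughly 115, 130 and 135 mg from the three rings. Alcohol may also speed diffusion within silicone, so this could understate their separation.

Absorbed drug then reaches blood and is cleared quickly enough that the final nights mainly reflect current delivery. The same model gives about 5.5 mg daily from the 400 mg ring and 7 mg from the 1,400 mg ring by then, only about 1.3-fold apart. Metabolism should add scatter without widening that ratio. Greater separation requires a lower loading, whose depleted layer thickens sooner.

I would order the 1,400 mg ring and a custom ring of the same dimensions holding about 150 mg. I expect roughly 135 and 85 mg in total, with final rates near 7 and 3 mg daily. Before the full order, I would compare serum progesterone on days 17 and 18 in a small crossover. I am moderately confident that no stock pair will reliably reach 1.5-fold, and less sure of the exact deliveries.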